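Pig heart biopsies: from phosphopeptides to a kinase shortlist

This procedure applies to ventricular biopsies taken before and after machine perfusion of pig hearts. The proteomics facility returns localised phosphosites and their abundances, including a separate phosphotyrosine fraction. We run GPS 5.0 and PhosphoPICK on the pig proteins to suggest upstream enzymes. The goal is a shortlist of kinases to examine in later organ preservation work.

1. Leave the score filters off when running both tools on a single pig reference proteome, then retain known phosphosites. You need the weaker scores because they may carry the differences between kinases. In human predictions, GPS 5.0 tyrosine sets grow more alike as the cutoff tightens. Pig predictions need their own check.

2. Prepare three stringencies for every tool and residue class, as each combination can behave differently. For GPS, use false-positive rates of 15%, 9% and 4% on tyrosines and 10%, 6% and 2% on serines and threonines. PhosphoPICK's three levels are not equivalent to these.

3. For every two kinases, compute J = shared sites/sites assigned to either. Record how many kinases have a partner at about 0.5 or more at each level. This count is the main basis for your choice. To judge chance overlap, use pq/(p + q − pq), where p and q are the fractions of sites each kinase covers.

4. Plot partners as a network and mark kinase families. GPS tyrosine clusters can span distant families, so a cluster cannot automatically be reported as one family.

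5. Sort sites by how many databases record them, and compare high-stringency kinase counts between successive groups using Kolmogorov-Smirnov tests. Increasing counts suggest that well-studied sites are favoured. Sparse pig annotation may leave this inconclusive.

6. If overlap grows with stringency, repeat step 3 without the most widely assigned sites. A drop supports a common core, although it does not prove that training bias created it.

7. Keep the level giving the fewest overlapping kinases with workable biopsy coverage. Human starting points are low for GPS tyrosine, medium or high for PhosphoPICK tyrosine, and high for the rest. Your pig measurements take precedence.

8. Shortlist strongly overlapping kinases together, because enrichment cannot reliably separate them. Keep each tool's results separate, since their agreement is poor, and remember that even distinct predictions need validation.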